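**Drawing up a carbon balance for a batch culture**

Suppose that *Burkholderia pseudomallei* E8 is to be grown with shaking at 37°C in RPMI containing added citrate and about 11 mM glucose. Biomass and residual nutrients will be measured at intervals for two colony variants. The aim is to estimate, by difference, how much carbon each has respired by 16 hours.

Carbon that remains dissolved in the medium has not been consumed, even when it is no longer glucose. In these cultures, gluconate rises to some 30–90% of the glucose supplied and later disappears. A balance based on glucose loss assigns that dissolved carbon to respiration and so inflates the carbon dioxide estimate. Genome inspection offers no protection, because accumulation also occurs where no glucose dehydrogenase is annotated.

Determine both compounds by proton NMR in the starting medium and at every sampling time, separately for each variant. Each has six carbon atoms, so with concentrations in mM:

Net glucose carbon consumed (mmol C/L) = 6 × [(glucose + gluconate) at the start − (glucose + gluconate) at time t].

Next, add the carbon removed as citrate and amino acids, and confirm that this total can plausibly support the measured biomass. Subtract biomass carbon and any other released products to estimate respiration.

A fixed correction factor will not serve, since gluconate varies with both time and variant. Enter each culture's own measured sum in its 16-hour balance.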